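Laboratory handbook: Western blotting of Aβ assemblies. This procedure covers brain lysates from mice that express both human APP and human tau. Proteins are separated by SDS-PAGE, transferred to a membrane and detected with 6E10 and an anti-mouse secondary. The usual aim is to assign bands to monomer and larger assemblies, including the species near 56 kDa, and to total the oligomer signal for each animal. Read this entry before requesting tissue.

1. **Request tissue from a human tau transgenic that lacks human APP.** This is the essential control. Such lysate can give a 6E10 band around 55 kDa, too close to a putative dodecamer to distinguish by size. Wild-type tissue lacks both transgenes and cannot expose the problem.

2. **Match it to your samples.** Use the same age, region and extraction and, where possible, the same tau isoform, mutation and expression, since these can affect band position or strength. For 3xTg-AD, both JNPL3 and rTg4510 provide P301L tau.

3. **Load it on the experimental gel.** Add an APP-only transgenic, a background-matched wild-type and synthetic Aβ, so that you can see which transgene each band follows and confirm Aβ detection.

4. **Probe a duplicate with secondary alone.** Include the tau-only lysate, because IgG heavy chain runs at about 50 kDa. Passing this check does not exclude tau.

5. **Probe another for total human tau.** Compare position and amount. Trust a blank control only when it has at least as much tau as the samples.

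6. **Read the tau-only lane before totaling anything.** No band there can be human Aβ. Suspect cross-reactivity if it needs 6E10, is missing from wild-type and comigrates with tau. Leave the matching experimental band out of Aβ totals until identified, as the whole band could be misassigned. Never subtract the control, because tau expression varies among lines.

7. **Investigate its identity.** Loss after tau immunodepletion, but not mock depletion, points to tau. Recovery with Aβ40 or Aβ42 end-specific antibodies supports Aβ.

8. **Check the remaining bands.** Even those restricted to APP-expressing mice may be APP fragments, notably C99 near 12 kDa.

These precautions stem from an unquantified observation in PS19 mice, unverified by depletion or mass spectrometry. Other lines and extracts may behave differently, so let your own controls decide.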